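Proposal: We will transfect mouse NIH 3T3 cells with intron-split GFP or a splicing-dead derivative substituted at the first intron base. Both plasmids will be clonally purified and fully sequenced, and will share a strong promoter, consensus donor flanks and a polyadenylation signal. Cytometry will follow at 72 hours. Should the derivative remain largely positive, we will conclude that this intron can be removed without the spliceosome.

Review: Most readers would first suspect contamination with the parent plasmid, but clonal purification and sequencing address that.

My concern is that the inference equates one small change with complete loss of function. Such changes often only reduce an activity, and when the substrate is plentiful, the outcome can look independent of it. Fly geneticists meet a similar trap, though its cause is unknown: one larval nerve stays fluorescent despite a repressor, and can be mistaken for a misrouted axon.

Your derivative is the presumed blank. Its flanks probably still pair with the spliceosome's U1 RNA, and high plasmid numbers probably let inefficient splicing make cells positive. You would be claiming a new pathway for a result that needs none.

A largely positive derivative is unsurprising. In this kind of reporter, consensus flanks allow either donor base to be changed singly while many cells stay green. Fluorescence is lost when both are changed, or when one change is combined with an altered flank. Please withdraw the proposed inference and make the double donor substitution your dead control. Run it with the parent, the single mutant and a reporter-free sample, including a transfection marker in each. Report intensity alongside percentages, and sequence the RT-PCR product before saying which junction is used.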